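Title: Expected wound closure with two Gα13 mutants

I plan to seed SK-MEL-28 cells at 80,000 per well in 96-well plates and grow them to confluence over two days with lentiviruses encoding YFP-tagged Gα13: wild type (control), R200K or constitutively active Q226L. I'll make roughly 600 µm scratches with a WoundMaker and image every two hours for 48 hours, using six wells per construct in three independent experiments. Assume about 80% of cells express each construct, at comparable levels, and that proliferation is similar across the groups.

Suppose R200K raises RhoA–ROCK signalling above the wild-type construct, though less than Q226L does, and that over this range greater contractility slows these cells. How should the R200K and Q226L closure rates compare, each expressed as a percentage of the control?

What the camera sees is cells covering a gap, whether by crawling, spreading or dividing. Proliferation is similar across our groups, so differences should mainly reflect movement and spreading, which greater contractility restrains here.

Could lentivirus or extra wild-type Gα13 shift our baseline? It could, but all groups share the transduction, tag and expression level, and our assumed signalling order is already relative to the wild-type construct. If that control is slower than parental cells, the percentages may change, but their order will not. We would need parental or YFP-only cells only to ask what wild-type overexpression itself does.

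Could the 20% of cells without expression hide the effect? In a rough mixture calculation, a true 50% slowing would appear as 40%. They could dilute it further by accumulating at the edge, but to erase the difference they would have to escape their slower neighbours and dominate closure of a 600 µm gap. Some late narrowing of the differences is more plausible, and YFP images would reveal it. If R200K did nothing, its curve would simply track the control at about 100%.

So we expect both mutants below 100%, with R200K retaining the higher percentage of the control rate and Q226L closing slowest. The signalling order does not give us exact percentages. We should take slopes over the same early, roughly linear interval, before control wounds close, and normalise within each experiment.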